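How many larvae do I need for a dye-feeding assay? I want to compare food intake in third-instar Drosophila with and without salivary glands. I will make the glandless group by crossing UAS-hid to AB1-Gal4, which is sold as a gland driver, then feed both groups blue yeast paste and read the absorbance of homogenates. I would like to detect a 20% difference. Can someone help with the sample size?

Fix the cross first, or your glandless sample size will be zero. AB1-Gal4 with UAS-hid gives no surviving larvae. Neither do C147-, T155- or 34B-Gal4.

Use the third-chromosome, GawB-derived hsp70-Gal4 with no heat shock. With hid, it produces larvae without detectable glands that can live to pupariation. Your stocks could differ, so cross it to UAS-hid plus UAS-GFP.nls, and to the reporter alone. Rear about 50 hatchlings from each on fresh, moist yeast paste at 25°C, check a few at every instar, and count puparia. Confirm gland loss in the hid cross. Look for green nuclei elsewhere in the reporter-only cross, since hid can kill the evidence.

Then run a small dye assay to estimate the standard deviation, s, between independent replicates. For 80% power at a two-sided 5% level, you need roughly 16(s/d)² replicates per group, where d is 20% of the control mean. Allow extra hatchlings for losses.

Order the hsp70-Gal4 line now, and set your numbers once it shows confined expression, gland loss before the assay and adequate survival.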